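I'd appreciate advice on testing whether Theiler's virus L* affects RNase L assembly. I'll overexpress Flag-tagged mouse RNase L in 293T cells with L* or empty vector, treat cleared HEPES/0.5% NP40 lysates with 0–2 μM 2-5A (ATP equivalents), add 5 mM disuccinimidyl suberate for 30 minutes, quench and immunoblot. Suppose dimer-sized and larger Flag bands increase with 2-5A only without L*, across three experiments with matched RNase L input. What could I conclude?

Consider what an RNase L molecule experiences. In the cell it is mostly a latent monomer, with or without L* nearby. Lysis dilutes both proteins, but mild detergent generally preserves their interactions, and any dissociation of L* would weaken the observed inhibition. Added 2-5A then binds and drives assembly. Disuccinimidyl suberate captures neighbouring lysines over the following minutes, with no competition from HEPES, so the assembled state is fixed before denaturation.

During those 30 minutes, RNase L could also become joined to bystanders. To mislead, however, those collisions would have to increase with 2-5A and cease with L*. Random crosslinking should be similar at zero 2-5A, so it is an unlikely explanation, although individual larger bands could contain other proteins. L* could instead hide reactive lysines, but shielding enough of them to erase both dimers and larger species is less plausible than reduced assembly.

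The result would support the conclusion that L* inhibits 2-5A-induced dimerization and higher-order assembly of mouse RNase L in these lysates. It would not distinguish blocked 2-5A binding from interference with the subsequent assembly step, or prove that L* acts directly. A 2-5A binding assay with purified proteins would address those questions.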